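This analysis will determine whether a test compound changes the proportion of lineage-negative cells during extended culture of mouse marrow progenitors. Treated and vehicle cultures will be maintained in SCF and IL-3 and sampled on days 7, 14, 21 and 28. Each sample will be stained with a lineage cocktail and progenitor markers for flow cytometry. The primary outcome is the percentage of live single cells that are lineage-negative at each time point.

Accumulating mast cells bind antibodies nonspecifically, so a fluorescence-minus-one gate would wrongly score their dim staining as lineage expression. Each condition and day will therefore have a control containing the full panel, with lineage antibodies replaced by isotype controls at matching concentrations and with matching fluorochromes. The boundary will sit above this control's dim population. Samples and controls will receive identical heparin and Fc block before staining to suppress the binding. Because support for this approach is qualitative, we will verify that heparin reduces isotype staining and that fresh marrow positives remain above the boundary.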